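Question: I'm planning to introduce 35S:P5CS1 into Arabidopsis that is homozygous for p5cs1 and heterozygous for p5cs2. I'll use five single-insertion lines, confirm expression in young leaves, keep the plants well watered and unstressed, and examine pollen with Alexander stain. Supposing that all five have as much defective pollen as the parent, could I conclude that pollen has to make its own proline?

Best answer: Your argument would run "we provided it, and nothing changed", with the first half established at a different time from the second. A negative result counts against an idea only if the intervention lasted through the relevant period. Independent repeats don't help when they can all lapse at the same point.

Leaf expression is your evidence of provision, but 35S-driven P5CS can apparently be silenced around flowering, taking proline back to mutant levels. You could be claiming that pollen can't use an outside supply from five lines that never offered one.

Even with floral proline restored, expect that 35S may fail to rescue. A claim about all surrounding tissues also needs a tapetum driver, which can give partial rescue, and a pollen driver makes a good positive control.

To make the 35S result interpretable, keep any lines that go silent and give up the stress-free regime. From the onset of flowering onward, water twice weekly with 100 mM NaCl. This can replenish floral proline without noticeably worsening pollen, although the reason is unknown and the evidence is from a single laboratory. Run all genotypes, including wild type, with and without salt, score flowers formed under treatment, and confirm that salted wild-type pollen is normal. Report a failed rescue only if proline, in three or more inflorescence samples per group, is clearly higher in salted transgenics than in the salted parent and close to unstressed wild type.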